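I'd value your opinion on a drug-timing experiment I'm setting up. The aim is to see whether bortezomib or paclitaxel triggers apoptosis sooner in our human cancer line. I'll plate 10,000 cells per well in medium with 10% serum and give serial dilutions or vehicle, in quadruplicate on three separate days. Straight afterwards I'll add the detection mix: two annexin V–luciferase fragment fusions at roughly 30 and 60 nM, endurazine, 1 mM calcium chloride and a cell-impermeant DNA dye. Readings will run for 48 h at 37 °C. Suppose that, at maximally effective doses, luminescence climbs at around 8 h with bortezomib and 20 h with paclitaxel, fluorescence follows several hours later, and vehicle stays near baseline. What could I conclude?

My first thought is whether two days in the detection mix could harm the cells or change their response. Annexin V binds exposed phosphatidylserine, so healthy cells offer it little to act on. At tens of nanomolar, it mainly labels cells that have already begun to die, and an extra 1 mM calcium is a modest change to most media. Appreciable toxicity would also raise the signals in vehicle wells, which stay near baseline. A drug-specific interaction isn't strictly excluded by that, but it would have to shift one drug relative to the other by about twelve hours to erase the difference. I see no likely mechanism for an effect that large.

Next I ask whether the luminescence really reflects apoptosis, since annexin can also reach phosphatidylserine inside ruptured cells. If rupture came first, the DNA dye should rise at about the same time. A lag of several hours instead fits phosphatidylserine exposure on intact cells followed by secondary necrosis.

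I also consider whether the timing merely reflects unequal potency. Comparing maximally effective doses largely deals with that, and the order makes biological sense. Proteasome inhibition can stress cells throughout the cycle, whereas paclitaxel generally needs them to reach mitosis and arrest there. That wait is part of how the drug works, although its length will depend on how fast the line divides.

I would conclude that, in this line under these conditions, bortezomib triggers detectable apoptosis about twelve hours sooner than paclitaxel at maximally effective doses. Phosphatidylserine exposure begins at around 8 h versus 20 h, and loss of membrane integrity follows in each case. These are onset times for the population, and they don't by themselves show which drug eventually kills more cells.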